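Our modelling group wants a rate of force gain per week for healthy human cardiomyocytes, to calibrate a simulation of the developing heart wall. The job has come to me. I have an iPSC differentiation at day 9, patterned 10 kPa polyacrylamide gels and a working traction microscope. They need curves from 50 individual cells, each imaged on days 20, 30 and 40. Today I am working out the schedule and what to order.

Their growth rate will depend on what I feed the cells. If I restore glucose after lactate purification, I can expect bigger, stronger cells on day 20 that then fade and die early. The fitted slope could even have the wrong sign.

So I will order enough purification medium for the whole run: glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate. The cells go into it on day 12 and stay there through day 40, fed every two days, with no glucose recovery. When I replate on day 17, I will add 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only.

Perhaps a third will last, so I need about 150 saved positions. I will pace at 1 Hz, divide each cell's force by its own day 20 value, and send geometric means with retention. Otherwise the loss of weak cells could enter the model as growth.

Labs have had mixed results with this feeding, so I will check it against glucose-fed sister gels through day 40.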